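When cells ignore a drug, is the responding pathway out of action? CX-5461 normally raises the stress protein p53 in cancer cells. Without glutamine, the customary dose can do nothing, for unknown reasons, yet ten times as much can restore the response. An insufficient stimulus can thus make a working system seem incapable.

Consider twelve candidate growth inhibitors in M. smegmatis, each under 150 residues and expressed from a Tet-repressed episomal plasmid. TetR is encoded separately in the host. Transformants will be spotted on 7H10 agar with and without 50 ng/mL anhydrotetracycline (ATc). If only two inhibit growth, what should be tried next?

The ten negatives would likewise rest on one strength of stimulus, which may be below what they require. Expression corresponds to the drug dose, and growth inhibition to the p53 rise, so the count could be too low. The cases share only a pattern, however, and their remedies differ. ATc need not release TetR repression completely, and an inhibitor can stay hidden even at 200 ng/mL with reduced repressor.

The next step is to omit TetR altogether. Electroporate equal amounts of all twelve plasmids and empty vector into one batch of repressor-free cells, and confirm DNA quality in the uninduced TetR host. Divide each construct's colonies per microgram by the empty vector's in the same host. Inhibitors typically give 0.001 or less, and other genes roughly 0.1 to 1. Add to the two hits any gene reproducibly below about 0.01.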